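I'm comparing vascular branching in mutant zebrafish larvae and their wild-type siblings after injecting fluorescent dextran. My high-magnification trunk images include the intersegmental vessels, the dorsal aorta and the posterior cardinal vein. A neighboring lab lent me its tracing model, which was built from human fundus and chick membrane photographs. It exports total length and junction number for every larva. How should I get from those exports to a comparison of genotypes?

The aorta and cardinal vein stand out here, because they are broad, bright tubes being shown to a model that learned from quite different photographs. Such a model may split one broad vessel into a tangle of narrow ones. In skinfold chamber images this can inflate junction counts up to about tenfold while length stays plausible. The evidence is slim and may not carry over to fish, so test it directly.

Take a few larvae of each genotype and write down which vessels qualify. Before seeing any tracing, mark the junctions along the aorta and vein yourself, plus those in an intersegmental region. Now magnify the tracing over the two big vessels. You want one line down each and one mark wherever a real branch leaves. Record ladders within the lumen and duplicate marks first, then artifacts and omissions.

Compare the ratio of software to hand counts between genotypes, using identical regions. A mutant with a swollen vein could otherwise look highly branched. Use the exports only if spurious junctions are uncommon and the ratio holds steady. Failing that, score manually or retrain.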